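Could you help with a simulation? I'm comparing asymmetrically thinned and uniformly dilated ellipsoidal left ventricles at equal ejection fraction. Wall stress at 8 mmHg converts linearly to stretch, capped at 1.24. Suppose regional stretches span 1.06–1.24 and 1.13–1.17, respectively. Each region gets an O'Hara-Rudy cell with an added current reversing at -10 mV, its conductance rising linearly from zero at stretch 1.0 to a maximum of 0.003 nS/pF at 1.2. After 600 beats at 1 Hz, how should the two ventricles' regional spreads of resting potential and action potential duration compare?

Each cell feels a fixed leak for ten simulated minutes, pulling it towards -10 mV. Assuming conductance plateaus above stretch 1.2, cells in the thinned ventricle receive 0.0009–0.003 nS/pF, and those in the dilated one receive 0.00195–0.00255 nS/pF. The averages may be similar, but the ranges differ 3.5-fold. Saturation trims the thinned ventricle's range without erasing the contrast.

Between beats, near -88 mV, the most stretched cell carries about 0.23 pA/pF of inward current. The inward rectifier opposes this with a slope conductance of roughly 0.15–0.2 nS/pF, so the cell settles roughly 1–2 mV higher, far from threshold. During the early plateau, the leak becomes outward, at roughly 0.1 pA/pF, and hastens repolarisation. Below -10 mV it turns inward and delays it. These effects partly cancel, so the duration change should be modest and depend on the repolarisation level you measure.

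The uncertain maximum conductance could matter, but it multiplies both ranges equally. Halving or doubling it would roughly halve or double both spreads. Upsetting the ranking would take a strongly nonlinear response, such as failing repolarisation, which is unlikely at this value. Slow sodium and calcium adjustment over 600 beats could also shift durations, but identically initialised cells experience that adjustment in proportion to their leak, so it should preserve the ordering.

Expect the asymmetrically thinned ventricle to show the larger spread in both measures, by roughly three- to fourfold if all regions use the same cell type. Resting potential should span roughly 1 mV, against 0.3 mV in the dilated ventricle, with the most stretched regions most depolarised and those at or above 1.2 identical. Duration spreads will probably be a few milliseconds in the thinned ventricle and correspondingly less in the dilated one. The ranking follows robustly from your stretch ranges, while the absolute sizes depend on the chosen conductance.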